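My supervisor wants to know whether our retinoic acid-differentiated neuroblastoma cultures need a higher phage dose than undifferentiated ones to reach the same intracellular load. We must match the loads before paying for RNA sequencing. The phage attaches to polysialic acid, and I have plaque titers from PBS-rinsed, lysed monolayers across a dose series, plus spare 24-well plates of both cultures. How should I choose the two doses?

Displace the surface phage with soluble polysialic acid before you titer anything. Your present curves combine attached and internal particles. If differentiation changes how much phage binds, equal totals could conceal very different loads inside. An acid rinse is a poor fix because it can harm cells and still leave phage behind, while proteases destroy only part of the infectivity. Excess free receptor occupies the binding sites and lets you rinse the particles away intact.

Repeat the series on your spare plates, with paired wells at every dose.

1. Rinse twice in medium, then give three successive five-minute treatments with fresh medium containing 1 mg/mL polysialic acid, at 37 °C under 5% CO₂.
2. Follow with five PBS rinses. Fix extra wells given fluorescent phage in 4% paraformaldehyde.
3. Detach the paired wells briefly with trypsin, centrifuge for four minutes at 400 × g, and rinse the pellets twice in PBS.
4. Lyse one of each pair in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Vortex for ten seconds, wait an hour at room temperature, and vortex for ten more. Handle its partner alike, without lysis.
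5. Titer both and calculate load = (lysed plaque-forming units − unlysed plaque-forming units) ÷ cell number.
6. Plot load against dose for each culture, and pick doses that give equal loads.

Unlysed counts must be a small share of lysed counts. If they are high, increase the competitor or the number of treatments.

This approach has been established for only one phage and line, so verify it in both cultures. Look for fluorescent vesicles without surface signal, background titers after loading at 4 °C and stripping, and phage survival through an hour in lysis buffer. Keep the timing identical, because entry can continue during competition and plaques count only phage that remains infectious.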